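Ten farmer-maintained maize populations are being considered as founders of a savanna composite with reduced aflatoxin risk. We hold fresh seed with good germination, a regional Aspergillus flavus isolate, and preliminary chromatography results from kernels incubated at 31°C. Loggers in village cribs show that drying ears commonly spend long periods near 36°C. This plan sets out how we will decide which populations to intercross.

The primary endpoint will be each population's highest mean aflatoxin B1 concentration across two incubation temperatures, 31°C and 36°C. The upper value follows the crib records. Preliminary rankings cannot settle the choice, because kernel resistance can collapse by about 35°C with little restraint on the fungus. Even a large advantage over susceptible maize may be lost entirely.

All ten populations will enter both incubators on the same day, with resistant checks, susceptible checks and killed-kernel controls. Sample mass, moisture, isolate and duration will be identical. We will complete two runs with four replicates each.

Log concentrations will be tested for population, temperature and interaction effects, followed by comparisons within each temperature. Populations with the lowest endpoint will become founders. If all resemble the susceptible check at 36°C, we will collect more candidates.

A hot run will be retained even if the checks become indistinguishable, provided they differ at 31°C. Low toxin in killed controls will warn that apparent resistance may reflect a suppressed fungus. Support for heat-related failure is limited to a few entries at constant temperatures, so field evaluation will follow.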